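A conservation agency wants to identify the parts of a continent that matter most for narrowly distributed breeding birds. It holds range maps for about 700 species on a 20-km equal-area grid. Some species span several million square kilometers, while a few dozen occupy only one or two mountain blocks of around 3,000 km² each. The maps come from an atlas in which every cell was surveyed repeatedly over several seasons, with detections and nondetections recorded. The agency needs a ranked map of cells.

A hasty map of species counts would undervalue the mountain blocks, because it gives a bird found nowhere else the same credit as one found everywhere. Each species should be weighted by the inverse of its range area, A.

Before doing so, consider where the small areas came from. When many ranges are merely circles around one or two specimens, 1/A exaggerates their rarity and turns collecting sites into hotspots. Such data call for 1/(A + c), with c starting near 60,000 km². Here, however, every cell was surveyed repeatedly. The mountain birds were sought in the surrounding country and were not found, so their small ranges are established. A large constant would suppress the very differences the agency needs to see.

Use plain 1/A. Calculate each species' area from its occupied cells, assign the reciprocal to each of those cells, and add across species. Rank the totals and state the cutoff for priority areas, such as the highest 10% of land. A compact peak on a mountain block can be read as a real concentration of restricted birds.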